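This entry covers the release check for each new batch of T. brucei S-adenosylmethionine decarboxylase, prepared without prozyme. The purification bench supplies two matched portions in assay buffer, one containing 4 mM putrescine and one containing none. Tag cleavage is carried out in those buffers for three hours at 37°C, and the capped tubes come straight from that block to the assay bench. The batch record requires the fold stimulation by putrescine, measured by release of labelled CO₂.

1. Assay the portions as they arrive, with no added waiting period. Enzyme that has never seen putrescine appears to respond slowly, even at millimolar levels, and normally needs about two hours at 37°C alongside its control to avoid a low result. These portions have already spent longer than that under the right conditions during cleavage.

2. Dispense equal amounts of enzyme into warm vials, aiming for 20–40 µM. The protein is weakly active without prozyme, so it takes this much to give a useful signal. Make any dilution in the portion's own buffer so that its putrescine level stays the same.

3. Set up enzyme-free blanks in both buffers, including the cleavage protease. Background counts matter most for the small unstimulated rate, which is the denominator of the result.

4. Start replicate reactions with a small volume of prewarmed labelled S-adenosylmethionine. Include 4 mM putrescine in the substrate for the treated portion, so that starting the reaction does not dilute the activator.

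5. Close each vial at once with its CO₂ trap fitted, because escaped gas is lost signal.

6. Stop with acid while product is still accumulating linearly, allow trapping to finish, and count. An endpoint gives a valid rate only within that range.

7. Subtract the matching blanks and divide the rate with putrescine by the rate without it. No timing correction is needed, since the treated enzyme had its time to activate before substrate arrived.

8. Record both rates, their ratio, the substrate concentration and the cleavage time. Roughly twentyfold is a useful guide at substrate levels well below Km. Keeping the separate rates lets you recognise a high ratio caused by a weak control.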